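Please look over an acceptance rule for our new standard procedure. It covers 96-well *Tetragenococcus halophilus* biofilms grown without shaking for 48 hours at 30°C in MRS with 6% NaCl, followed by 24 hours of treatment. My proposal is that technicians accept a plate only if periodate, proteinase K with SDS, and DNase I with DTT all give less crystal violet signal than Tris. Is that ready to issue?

That rule would reject good plates, because periodate and SDS-containing proteinase K increase staining in this system. Substitute this wording:

"Use DNase I as the signal-lowering reference, adding 10 µl of stock (1 mg/ml, 0.1 M Tris, 1 mM DTT) per well. Compare each reagent with its complete buffer, so that additive effects are not assigned to enzymes. An increase alone shall not be reported as biofilm gain or polymer absence, since dye binding also affects absorbance. Record decreases as reduced staining."

Issue the procedure with that replacement.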